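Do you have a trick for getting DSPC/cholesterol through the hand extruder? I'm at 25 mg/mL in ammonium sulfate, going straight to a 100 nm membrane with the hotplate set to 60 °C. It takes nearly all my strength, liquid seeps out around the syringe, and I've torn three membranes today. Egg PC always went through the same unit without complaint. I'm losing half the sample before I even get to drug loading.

Your lipid is almost certainly too cold at the membrane. DSPC melts at about 55 °C, and a hotplate set to 60 °C leaves the extruder and syringes well below that. Egg PC is fluid at room temperature, so it never had this problem. Stop forcing it, as you could break a syringe.

For the next run, I'd do this:

1. Inspect the O-rings, syringe seals and needle connections, since today's pressure may have damaged them. Assemble with fresh, wetted supports and a new membrane.

2. Bring the block to a measured 65 to 70 °C, within your unit's rating, and let the assembled extruder and syringes warm for 10 to 15 minutes. Recheck the fittings once hot.

3. Pass hot buffer through first. If that leaks or resists, the fault is in the assembly or a blocked needle. This also fills the dead volume, which saves sample.

4. Hydrate the lipid at 65 °C for 30 to 60 minutes, vortexing until no flakes remain, and keep it hot. Five freeze-thaw cycles help if it stays coarse.

5. Let the loaded syringe warm for five minutes, then make about five passes through 400 nm, five through 200 nm and 11 to 21 through 100 nm. Push slowly, and finish on an odd number so that unextruded material stays in the starting syringe.

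It should take firm, steady thumb pressure. If it eases after a pause on the block, the sample is cooling in the syringes, and a foil tent will help. If it stiffens steadily despite the heat, change the membrane and dilute to 10 to 15 mg/mL with the same ammonium sulfate. Repeated clogging suggests cholesterol crystals, so remake a thin, well-dried film with no more than about 45 mol% cholesterol.

If you need 25 mg/mL routinely, borrow a jacketed, nitrogen-driven extruder. Re-extrude anything that went through a torn membrane, and check its size before loading.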